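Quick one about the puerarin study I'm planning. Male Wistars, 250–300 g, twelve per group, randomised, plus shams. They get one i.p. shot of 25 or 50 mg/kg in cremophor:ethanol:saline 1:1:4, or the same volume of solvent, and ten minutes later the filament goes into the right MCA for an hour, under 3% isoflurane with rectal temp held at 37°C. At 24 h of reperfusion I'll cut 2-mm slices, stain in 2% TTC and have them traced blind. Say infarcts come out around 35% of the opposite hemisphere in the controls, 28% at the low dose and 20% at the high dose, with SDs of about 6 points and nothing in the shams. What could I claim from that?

That reads as dose-dependent protection, with infarcts about 20% and 43% smaller than in controls. With twelve per group, the standard error of a difference is roughly 2.5 points, so both the 7- and 15-point reductions should survive correction for multiple comparisons.

Cremophor and ethanol aren't inert and could shift infarct size somewhat. However, every infarcted group gets the same solvent at the same volume, so that shift is shared and wouldn't explain a gradient that follows the puerarin dose.

The reading holds. You could claim that puerarin pretreatment dose-dependently reduces TTC-defined infarct size, relative to vehicle, at 24 hours after a one-hour MCA occlusion in male Wistar rats.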